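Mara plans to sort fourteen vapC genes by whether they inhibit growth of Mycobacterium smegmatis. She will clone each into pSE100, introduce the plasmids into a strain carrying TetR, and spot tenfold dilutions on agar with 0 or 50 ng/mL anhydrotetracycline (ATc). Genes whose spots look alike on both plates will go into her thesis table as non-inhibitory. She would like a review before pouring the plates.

Spotting on ATc is the usual screen, but it can pass a strong inhibitor as inactive. On pSE100 in M. smegmatis, Rv3320c scores negative on induction, yet lowers transformation about a thousandfold or more when the recipient has no TetR. Mara's table would misclassify such a gene.

She should also electroporate all fourteen plasmids into cells lacking TetR, with an equal amount of empty pSE100 in parallel. For each, she should divide colonies per microgram by the empty vector's figure. Inhibitors should give ratios of about 0.001 or below. A ratio near 0.1 is insufficient evidence, since other constructs can drop that far.

The transformations she already plans will control for DNA quality, provided that she uses the same preparations and plates the TetR strain without ATc. Those colonies can then go on to her spot test.

I would approve the plan with two result columns. A positive in either makes the gene inhibitory, with the assay named. Only genes negative in both should be entered as "negative at the expression achieved."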